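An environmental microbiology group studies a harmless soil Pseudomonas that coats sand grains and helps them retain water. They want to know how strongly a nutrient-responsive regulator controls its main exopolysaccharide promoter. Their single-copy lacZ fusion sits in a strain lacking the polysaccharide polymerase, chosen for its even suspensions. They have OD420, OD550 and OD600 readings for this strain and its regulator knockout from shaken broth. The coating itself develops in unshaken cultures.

Start with what produces a reading. Yellow product accumulates in proportion to enzyme and time, while debris adds scatter. Correcting for scatter and dividing by the cells sampled gives:

Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

Next, write the expected log activity as b + r·x + d·y + i·x·y. Here x is one when the regulator is missing, y is one when the polymerase is missing, and each is otherwise zero. Subtracting parent from knockout gives r in intact cells, but r + i in the group's strains. The shared deletion cancels only d. The leftover interaction can make almost no effect look about twofold, and further replicates merely estimate the same sum more precisely. Every coefficient may also change with growth conditions. The procedure follows from this.

1. To obtain r, build wild type and knockout with the same reporter and all matrix genes intact.
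2. To obtain i, grow the polymerase-deficient pair alongside them, with independent cultures of all four. Any further convenience deletion needs its own check.
3. Use the unshaken conditions, medium and temperature in which the coating forms.
4. Collect biofilm and liquid together, disperse thoroughly, remove the sand, and read OD600 from the suspension assayed. If clumps survive, cross-check with total protein, since a denominator that is too small inflates activity.
5. Fit the equation using natural logs. Report exp(r), its confidence interval and the intact pair's absolute difference. If exp(r) is close to one, infer no substantial transcriptional control and test other outputs.
6. Examine exp(i), the ratio of the two ratios. A narrow interval around one validates the convenient strains for this promoter and condition. Otherwise, verify strains and normalisation, and use the intact value.

The algebra is general, but the biological evidence covers one regulator and promoter in one species. The mechanism is unknown, and measurement error in sticky cultures is not fully excluded. In this organism, i could be positive, negative or zero.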